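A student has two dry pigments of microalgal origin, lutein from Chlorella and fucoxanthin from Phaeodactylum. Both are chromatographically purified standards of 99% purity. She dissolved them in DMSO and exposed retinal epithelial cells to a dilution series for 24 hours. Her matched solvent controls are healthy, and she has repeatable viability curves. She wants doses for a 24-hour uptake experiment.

**1. What would most people try first?**

They would read each tolerated limit from its curve and dose below it.

**2. When does that mislead with algal material?**

It misleads when whole dried biomass is homogenised directly. Growth-medium residues, possibly salts, enter the extract and can exaggerate toxicity, so such powders need washing in isotonic medium before disruption.

**3. Should she change her plan?**

No. Her standards were separated from the biomass and its residues during purification. She can take, say, half of each highest tolerated concentration and confirm viability during the uptake experiment.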